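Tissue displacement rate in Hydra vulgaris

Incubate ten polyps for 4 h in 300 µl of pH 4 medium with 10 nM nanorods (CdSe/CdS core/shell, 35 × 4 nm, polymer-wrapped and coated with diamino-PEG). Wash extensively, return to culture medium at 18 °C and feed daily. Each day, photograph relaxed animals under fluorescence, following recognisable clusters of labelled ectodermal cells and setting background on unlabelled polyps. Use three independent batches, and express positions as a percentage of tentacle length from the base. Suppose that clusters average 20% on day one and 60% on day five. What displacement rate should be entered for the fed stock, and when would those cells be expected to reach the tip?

Your clusters cover 40 percentage points in the four days between observations, so the main question is whether that movement represents normal tissue flow.

Cadmium toxicity deserves a thought, because tentacle displacement is driven by cell production in the body column, and sick animals would give a low rate. To matter, though, the rods would have to suppress feeding or division appreciably for days. Here the exposure is brief, the dose is 10 nM, the particles are polymer-wrapped, and the excess is washed away. The CdS shell does contain cadmium, but leaching from coated rods should be slow, and Hydra tolerates a few hours at pH 4. Significant poisoning also tends to show as clubbed or shortened tentacles and poor prey capture, which your daily photographs and feeding would reveal. I would not discount the rate on that account.

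Label could also pass between cells or fade. However, transfer would tend to blur or dim a cluster, and would hardly carry a recognisable pattern steadily towards the tip. Tentacle epithelial cells have essentially stopped dividing, so dilution is minor, and measuring relaxed animals as a fraction of tentacle length largely takes care of contraction.

Enter 10% of tentacle length per day, towards the tip, for daily-fed animals at 18 °C. At that rate the remaining 40% takes four more days, so the cells should reach the tip and be shed at about day nine. Record that date as an extrapolation assuming roughly constant speed.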